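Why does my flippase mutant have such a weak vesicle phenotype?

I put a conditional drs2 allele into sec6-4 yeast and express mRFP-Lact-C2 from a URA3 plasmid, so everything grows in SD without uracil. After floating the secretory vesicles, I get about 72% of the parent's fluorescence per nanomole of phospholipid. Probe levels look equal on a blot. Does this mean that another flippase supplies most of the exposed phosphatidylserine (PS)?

You cannot conclude that yet, because zero PS does not give zero fluorescence. In SD, PS-free vesicles can give something like two-thirds of the parental signal. Your 72% could be close to the bottom of the scale, however well the probe levels match.

The essential addition is a sec6-4 cho1Δ strain carrying your plasmid. It cannot make PS, so it shows where that bottom lies. Grow it beside the other two, giving all three about 1 mM ethanolamine. Integrating the probe would let you use rich medium, where background is lower, but check that your mutant survives the shift there. Never carry a background value from one medium to another. A probe mutated to abolish PS binding makes a useful second control.

Give the cultures two hours at 37 °C, lyse the spheroplasts, and spin at 13,000g. Pellet the supernatant at 100,000g and float the membranes through 15–30% Nycodenz, with 0.1 M NaCl in the buffers. Read fluorescence and lipid phosphate across the gradient. You need a clean low-density lipid peak that tracks Pma1 and disappears without the shift. Take fluorescence per phospholipid from that peak and its neighbours.

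Now express the mutant (r) and cho1Δ (b) values as fractions of the parent's:

Relative exposed PS = (r − b) / (1 − b)

If b were 0.65, your mutant would retain just 20% of normal exposure. Use your own b, since its size is poorly established and its cause unknown.

Work this out for each independent preparation and show the uncertainty, which grows on subtraction. Compare the mutant statistically with both controls. Matching cho1Δ means no detectable exposed PS, while overlapping controls mean the assay cannot answer. Mention the unproven assumptions of equal background and linear response. Finally, measure total vesicle PS, since poor supply could mimic poor flipping.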